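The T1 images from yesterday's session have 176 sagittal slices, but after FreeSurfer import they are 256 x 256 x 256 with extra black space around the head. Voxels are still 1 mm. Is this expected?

Yes, that's expected. FreeSurfer "conforms" each input to a 256 x 256 x 256 grid of 1 mm voxels, so your 176 slices have been padded with 80 empty ones. It also reorients the volume and rescales intensities to 8 bits. The head's size is unchanged, and you can carry on with recon-all.

Two things are useful later:

- The mri folder holds rawavg.mgz on your original grid, while orig.mgz and the segmentations use the conformed one.
- To put a segmentation back on your original grid, run this from that folder: `mri_vol2vol --mov aseg.mgz --targ rawavg.mgz --regheader --nearest --o aseg_native.nii.gz`. Nearest-neighbour interpolation keeps the label values intact.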